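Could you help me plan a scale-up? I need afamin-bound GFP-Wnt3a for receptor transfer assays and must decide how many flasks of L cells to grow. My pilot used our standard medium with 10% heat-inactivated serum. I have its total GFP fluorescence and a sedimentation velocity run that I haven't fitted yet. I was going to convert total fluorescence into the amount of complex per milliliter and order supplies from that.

Change the serum before you calculate a volume. Routine inactivation at 56 °C leaves it less able to form the complex you want, so your pilot probably contains mainly high-molecular-weight Wnt3a. Total fluorescence would badly overstate your yield.

1. Repeat the pilot with a single lot prepared three ways before culture: unheated, heated, and heated with purified afamin added afterward. You need to measure the loss for your own lot and heating time.
2. Sediment each medium as harvested, with a nonexpressing control. Concentrating it or adding detergent can change the assemblies.
3. Fit c(s), correct for viscosity and density, and locate the complex near 7.0 S. Leave out the albumin-associated background at 4.2 S.
4. Multiply the Wnt3a concentration, from calibrated, background-subtracted fluorescence, by the 7 S share of the remaining area. Divide the amount you need by this figure to get a volume, then allow for purification losses.
5. Scale up with unheated or supplemented serum.

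Even with intact serum, budget for only about a third of the signal being your complex. The larger forms appear active too, so a reporter assay cannot substitute for this measurement.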